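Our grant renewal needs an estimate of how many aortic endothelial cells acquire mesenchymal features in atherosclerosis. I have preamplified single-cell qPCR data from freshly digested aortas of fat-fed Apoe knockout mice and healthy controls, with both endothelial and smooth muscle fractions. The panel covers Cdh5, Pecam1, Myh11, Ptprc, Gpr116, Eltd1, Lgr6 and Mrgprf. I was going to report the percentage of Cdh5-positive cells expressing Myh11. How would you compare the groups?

Settle cell identity first, because that percentage could approach 100 even in controls. Ordinary aortic endothelium can carry trace Myh11, so counting positives would inflate your estimate, while deleting them could erase the population. The evidence is sparse, and the trace could be transcription or carried-over RNA. Check your healthy cells for it.

For each condition, take good-quality, Ptprc-negative singlets and plot Myh11 Ct in both fractions. If the endothelial signal is widespread and weak, place a boundary midway between the medians, as long as a clear gap exists there. Cdh5-positive cells with later or absent Myh11 are provisionally endothelial. Confirm that they generally have Gpr116 and Eltd1 but little Lgr6 or Mrgprf. Inspect the diseased group carefully, since atherosclerosis reduces endothelial Cdh5, Pecam1 and Gpr116, as well as muscle Myh11 and Lgr6.

For each mouse, report confirmed endothelium, ambiguous overlapping cells, and suspected doublets that strongly express both gene sets. Repeat with the boundary moved one or two cycles. Any claim of transition will need separate evidence, such as lineage tracing, because faint Myh11 cannot establish it.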